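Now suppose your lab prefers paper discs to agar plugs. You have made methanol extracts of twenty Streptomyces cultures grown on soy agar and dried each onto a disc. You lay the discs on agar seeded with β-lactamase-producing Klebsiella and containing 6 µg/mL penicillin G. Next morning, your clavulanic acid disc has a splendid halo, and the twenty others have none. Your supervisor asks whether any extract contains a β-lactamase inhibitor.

Most of you would point to that control and answer no. But it only shows that strong inhibition is visible. With so little penicillin, a partly inhibited enzyme can probably still protect the lawn. So put fresh discs on 0, 6 and 60 µg/mL, checking that the lawn stays confluent at 60 and that solvent-only discs give no halo. A halo only at 60 suggests a weak or scarce inhibitor, while one without penicillin means an antibiotic. Sixty is a thinly tested starting point, so titrate down if your lawn suffers.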